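A reporter assay is meant to reveal whether a protein can switch on a gene. A mutant of the cancer protein EWS/FLI can seem almost inactive on its isolated DNA target, yet work fully when that target sits within its natural promoter. Neighbouring factors possibly make up for its weakness.

Trimming a protein's sugar chains is meant to simplify its mass spectrum. In one variant of alpha-1-antitrypsin, however, a fucose sugar favours binding to elastase only while the chain tips remain, probably because it repositions them. Trim the tips and the advantage disappears, although the fucose is still there.

In both cases the simplification keeps the part of interest but discards its support, and a real effect is underestimated.

Worked case.

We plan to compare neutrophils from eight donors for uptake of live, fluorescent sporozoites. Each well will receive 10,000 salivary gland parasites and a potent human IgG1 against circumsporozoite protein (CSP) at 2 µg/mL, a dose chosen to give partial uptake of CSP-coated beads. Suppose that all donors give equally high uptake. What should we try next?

The dose was calibrated on a reduced version of the target. Coupled CSP corresponds to the isolated DNA or the trimmed protein, and the parasite's repetitive coat to the intact setting. That coat probably captures antibody and clusters neutrophil receptors better, although washing the beads may also contribute. A partial dose on beads may therefore saturate parasites and hide differences between donors.

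The parallels suggest the direction, but the size has to be known. Antibodies that require about 1 µg/mL on beads, and do little below 100 ng/mL, can produce robust sporozoite uptake at 5 ng/mL. Titrate one donor's cells against live parasites from 125 down to 0.04 ng/mL in fivefold steps, including no-antibody wells. Hold volume and parasite number constant, since antibody can be depleted at these doses. Locate the midpoint, which cannot be assumed, and compare all eight donors at closely spaced doses around it.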